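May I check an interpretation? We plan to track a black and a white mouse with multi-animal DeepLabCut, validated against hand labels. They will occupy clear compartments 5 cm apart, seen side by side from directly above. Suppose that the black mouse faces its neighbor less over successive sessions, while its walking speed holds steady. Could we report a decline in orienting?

With two animals in one video, I first ask whether less behavior could mean fewer recovered points. Multi-animal mode sheds keypoints when bodies overlap, probably because it cannot tell whose they are. For a freely mingling black and white pair, a single-animal project with individually named parts can do better.

That failure needs the bodies to meet in the image, and your compartments keep them apart in every frame. Each mouse is always an isolated shape, so contact cannot be erasing noses or exchanging identities. Keep your multi-animal project, and if the trend holds across pairs, report it as a decline in orienting toward the neighbor.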